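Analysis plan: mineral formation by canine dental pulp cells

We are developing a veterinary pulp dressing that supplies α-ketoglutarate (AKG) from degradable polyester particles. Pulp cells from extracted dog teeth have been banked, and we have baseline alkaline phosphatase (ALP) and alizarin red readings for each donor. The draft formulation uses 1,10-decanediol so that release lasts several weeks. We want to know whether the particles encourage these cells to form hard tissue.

Diol identity will be the primary factor, because it can reverse the response. Every AKG released brings one diol with it. In pre-osteoblasts, decanediol particles suppress ALP, whereas 1,8-octanediol particles promote differentiation. That ranking rests on limited culture evidence and may differ in pulp cells, so we will make both polymers. The octanediol version will come from an equimolar melt with AKG, stirred without catalyst at 120 °C under vacuum for 36 hours.

For each donor, we will plot proliferation against free diol concentration, then ALP and mineral against particle dose, treating each particle size separately. Maximum diol in the medium, in mM, is the dose in µg/mL divided by 256 for octanediol or 284 for decanediol. A low value will not clear a formulation, since engulfed particles may concentrate diol inside cells.

Success requires both differentiation readouts to exceed untreated, diol-only and size-matched poly(lactide-co-glycolide) controls. We will also measure macrophage cytokines with and without lipopolysaccharide, because decanediol particles can amplify existing inflammation. Tolerability in pulp cells will outrank release duration in the final choice.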